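This guidance is for measuring adeno-associated virus (AAV) capsid protein stoichiometry by hydrophilic interaction chromatography (HILIC) with intrinsic fluorescence detection. Intact proteins are customarily separated hot, but for AAV2 on a wide-pore amide column with difluoroacetic acid, running at 60 °C instead of 25 °C roughly halves the apparent VP1:VP2 ratio and can reverse their ranking. Even 45 °C lowers it by about a quarter. The error is easy to miss, since all three proteins still give visible, repeatable peaks.

On the hot column, VP1 and VP2 overlap, so integration credits some VP1 signal to VP2. Cooling delays elution and separates them almost to baseline. The improvement might come from stronger partitioning into the column's water-rich layer, or instead from changes in protein conformation.

Run AAV2 near 25 °C. One workable setup uses a 300 Å, 1.7 μm, 2.1 × 150 mm amide column, with water and acetonitrile each containing 0.1% v/v difluoroacetic acid. Inject 1 μg of undiluted sample. At 0.1 mL/min, hold 85% acetonitrile for 3.5 minutes, drop to 64.5% over 0.1 minute, hold for 7.1 minutes, then ramp to 58.5% over 21.3 minutes. Excite at 280 nm and read emission at 348 nm.

Expect VP3, a small peak that may be modified VP3, then VP1 and VP2. Estimate copies per capsid as 60 × peak area / summed area of all four peaks. Without calibration, these are apparent copy numbers.

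Cross-check the ranking by deconvoluted intact mass spectrometry, summing extracted ion areas over each main protein's proteoforms and normalizing the total to 60. This preserves the ranking despite overlap, although its own VP1:VP2 ratio rises by more than half from 25 to 60 °C.

This behavior holds for HEK293-derived AAV2 injected without prior denaturation under these conditions. For other serotypes, preparations, amide columns or additives, start at 25 °C as a cheap precaution. Before changing an established method for those systems, inject one sample in triplicate at your usual temperature and at 25 °C, comparing the VP1/VP2 valley, ratio and combined share. Switch if cooling deepens the valley and shifts the ratio while the combined share stays steady.

A 60 °C column remains suitable for identifying AAV2's three main proteins by mass or estimating only VP3's share. Whenever VP1 and VP2 must be quantified separately by amide-HILIC with fluorescence, default to 25 °C.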